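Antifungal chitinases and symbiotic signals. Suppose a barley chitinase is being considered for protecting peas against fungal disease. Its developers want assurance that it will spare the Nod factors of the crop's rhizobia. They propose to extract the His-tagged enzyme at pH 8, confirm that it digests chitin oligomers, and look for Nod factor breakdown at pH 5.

Such conditions can conceal Nod factor cleavage despite clear oligomer digestion. If the barley enzyme is sensitive to acidity or handling, another procedure could expose it. Purify half a pellet as proposed and half at pH 7.5, immediately adding one volume of glycerol to the second eluate and neutralising it. Assay equal amounts, fresh, for 12 hours at both pH 5 and pH 7, with empty-vector and oligomer controls. Withhold the assurance until this comparison, extra enzyme and other Nod factors all give negatives while a known Nod factor hydrolase gives products.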